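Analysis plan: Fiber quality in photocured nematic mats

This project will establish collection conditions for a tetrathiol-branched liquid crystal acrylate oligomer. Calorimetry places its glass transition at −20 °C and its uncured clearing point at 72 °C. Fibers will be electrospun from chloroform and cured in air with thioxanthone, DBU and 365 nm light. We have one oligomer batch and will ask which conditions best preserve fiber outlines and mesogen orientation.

Our primary comparison will be an infrared-heated drum at 50 °C against an unheated drum, with other settings matched. We favor warm collection because these fibers set only by crosslinking, and keeping them cool may prolong the time available for fusion and relaxation. All mats will be washed in dichloromethane, then scored separately for definition by electron microscopy and alignment by polarized microscopy. Poor scores will prompt efforts to hasten gelation before any cooling. Because support for heating is thin, we will assume neither an effect size nor an optimum temperature.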